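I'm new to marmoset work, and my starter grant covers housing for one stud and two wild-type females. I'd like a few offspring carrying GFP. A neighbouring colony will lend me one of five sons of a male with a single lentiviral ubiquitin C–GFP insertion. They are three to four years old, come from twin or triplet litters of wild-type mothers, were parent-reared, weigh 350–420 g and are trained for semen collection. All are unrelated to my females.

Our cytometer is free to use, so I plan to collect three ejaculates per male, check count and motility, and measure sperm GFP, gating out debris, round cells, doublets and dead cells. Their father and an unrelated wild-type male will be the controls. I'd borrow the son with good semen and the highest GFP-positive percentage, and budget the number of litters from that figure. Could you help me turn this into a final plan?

Your candidates' age, weight, rearing and unrelatedness raise no concerns, and three ejaculates should give a fair view of semen quality. The weak point is treating the percentage of green sperm as the percentage carrying GFP.

A son who inherited the single insertion should transmit it to about half his offspring. Developing sperm share RNA and protein through cytoplasmic bridges, however, so those without the gene can still contain GFP. They also discard most of their cytoplasm, so those with it may look dark. A true carrier could thus read anywhere from nearly zero to nearly 100 percent. The father will show whether fluorescence is detectable, but neither he nor your gating can turn it into a transmission rate. I am fairly confident that ranking carriers this way would mostly reflect protein retention, and a high reading could lead you to budget half the litters you need.

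Ordinary genotyping has its own trap. Marmoset littermates exchange blood-forming cells before birth, so a noncarrier can test positive in blood, or in tissue containing blood cells, because of a transgenic twin. Whether that exchange contributes appreciably to sperm is less certain, but testing sperm DNA covers either possibility.

Keep your semen checks, and replace the cytometry with digital PCR for GFP against a single-copy autosomal gene, using swim-up sperm to exclude round cells. The father should give about 0.5 copies per haploid genome and the wild-type male none. Borrow the son with the best semen among those near 0.5, and borrow none if all are negative. Then budget on half the offspring inheriting GFP. With surviving twins, that averages one carrier per litter, so two litters from each female should yield about four, with roughly an 85 percent chance of at least three.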